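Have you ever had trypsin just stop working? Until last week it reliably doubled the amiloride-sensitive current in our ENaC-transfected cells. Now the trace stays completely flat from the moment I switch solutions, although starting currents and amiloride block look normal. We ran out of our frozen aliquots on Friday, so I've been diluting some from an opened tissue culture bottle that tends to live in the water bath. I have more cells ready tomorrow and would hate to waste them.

The bottle is almost certainly your problem. Trypsin digests itself at 37 °C, especially in calcium-free tissue culture formulations, and your normal starting currents and amiloride block suggest the channels are fine.

For tomorrow, dissolve trypsin powder at 1 to 10 mg/mL in cold 1 mM HCl and freeze single-use aliquots. Keep one on ice and dilute it into recording solution just before use, at your previous concentration (typically 2 to 10 µg/mL). If you have no powder, a freshly thawed, unopened bottle should do. Check the dilution, since 0.05% is only 0.5 mg/mL, and tissue culture trypsin is often much less active per milligram than purified enzyme. Also make sure it really is trypsin, rather than a substitute such as TrypLE.

Use your first cell as the test. Rinse off the medium thoroughly, because serum inhibits trypsin, then apply the suspect solution for two minutes, followed by the fresh one and finally amiloride. A response only to fresh enzyme settles it.

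If neither works, run amiloride through the trypsin line to confirm delivery, then try five to ten times more enzyme. Chymotrypsin at about 10 µg/mL also activates ENaC and makes a good backup. Leave the remaining coverslips in the incubator until you see a response, so that troubleshooting costs you only one or two.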